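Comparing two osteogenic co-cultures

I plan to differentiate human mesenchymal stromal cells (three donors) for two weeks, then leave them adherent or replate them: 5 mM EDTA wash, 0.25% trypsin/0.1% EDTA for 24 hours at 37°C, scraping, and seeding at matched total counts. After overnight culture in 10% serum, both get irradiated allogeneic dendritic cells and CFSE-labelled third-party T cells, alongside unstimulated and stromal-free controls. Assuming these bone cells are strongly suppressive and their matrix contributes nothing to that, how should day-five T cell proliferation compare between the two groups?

If replating only removed an irrelevant matrix, the groups should suppress equally. However, your release step also exposes the cells to 0.25% trypsin and EDTA for 24 hours at 37°C, when ordinary detachment takes minutes. They spend a day without serum or attachment, with calcium chelated and surface proteins being digested, and are then scraped. Dense osteogenic matrix may shelter them initially, and some stromal cells tolerate prolonged trypsin, but I would expect substantial death, probably of most cells.

Matching total counts doesn't correct this, because dead cells count too. The replated wells will receive fewer living cells, and suppression depends on the ratio of live stromal cells to T cells. A small loss might be hidden by strong suppression, but a severalfold loss probably wouldn't be. Stripped surface proteins are a lesser concern, since survivors can replace many overnight and during the assay. Serum will stop the trypsin, but cannot restore the lost cells.

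I therefore expect more day-five proliferation, seen as greater CFSE dilution, in the replated group, possibly approaching the stromal-free control, while the adherent group stays strongly suppressed. That would look like a requirement for matrix even though it reflects harvesting damage. Use a short collagenase digestion followed by minutes of trypsin, confirm viability, and match the groups on live attached cells after overnight recovery, using parallel wells. With that done, your assumptions predict similarly low proliferation in both.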